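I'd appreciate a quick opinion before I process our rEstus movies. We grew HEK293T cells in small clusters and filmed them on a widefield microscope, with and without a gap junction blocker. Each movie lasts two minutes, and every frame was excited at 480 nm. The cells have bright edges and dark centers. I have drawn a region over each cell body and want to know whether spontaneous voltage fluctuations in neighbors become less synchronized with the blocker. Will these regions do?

Yes, your cell-body regions will do. They cause trouble when an F480/F400 ratio is converted to absolute voltage, because internal sensor can be bright at 400 nm and make cells read too depolarized. You excited only at 480 nm and are comparing relative changes over time, so there is no 400 nm denominator to inflate.

Leave out roughly the first second of each movie while photoswitching settles. Make sure no region includes a neighbor's membrane, particularly at contacts, since shared light would create correlation by itself. Extract each region's mean, subtract background, and correct slow bleaching if it is present. Then calculate ΔF/F0 = (F − F0)/F0, where F0 is that cell's baseline. A dip indicates depolarization.

Compute the Pearson correlation for each adjacent pair, and compare blocked and untreated cultures using independent dishes as replicates. Pairs from separate clusters make a useful check for shared lamp flicker or focus drift. Report the outcome as synchrony of relative fluorescence changes.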